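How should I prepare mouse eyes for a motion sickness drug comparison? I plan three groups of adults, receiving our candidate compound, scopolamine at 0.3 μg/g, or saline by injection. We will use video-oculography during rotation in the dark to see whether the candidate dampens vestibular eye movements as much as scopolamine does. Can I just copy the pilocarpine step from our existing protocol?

Add topical brimonidine 0.2%/timolol 0.5% to the pilocarpine in all three groups, so that eye treatment cannot explain their differences. Anecdotally, pilocarpine alone leaves pupils too large for dark tracking after scopolamine, whereas the combination allows tracking at your dose. Pilot both regimens on separate days in a few scopolamine-treated mice, logging pupil size, lost frames, alertness and temperature, and compare gain under both in saline mice. If the combination depresses alertness, temperature or control gain, adjust and repeat. Unless pilocarpine alone tracks throughout, use the combination for everyone.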